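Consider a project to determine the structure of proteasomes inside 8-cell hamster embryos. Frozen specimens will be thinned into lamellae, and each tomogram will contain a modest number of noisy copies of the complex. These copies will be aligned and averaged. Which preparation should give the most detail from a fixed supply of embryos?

An average improves with the number of particles and the signal in each. Particle number depends on lamella supply. Whole embryos need manual milling, whereas separated cells permit automation and yield more lamellae, so the first step is dissociation.

Signal depends on contrast against the surroundings, which cryoprotectant may diminish. Smaller specimens cool faster and need less protection. Thus 6/8-cell mouse blastomeres vitrify in 2.33% each of DMSO and ethylene glycol, making the customary 7.5% a threefold excess that ice inspection misses. Their contrast exceeds that of intact embryos, although hardware and milling could matter more than this reasoning about dose suggests.

The dose is known for mice, and the resolution benefit for cytoplasmic lattices, so hamster proteasomes require verification. Divide one batch of cells between 2.33% and 7.5%, mill several of each identically, and match microscope, settings, thickness and defocus. Grade ice and ribosome contrast blind. With crystalline ice, try 3.5% each. With equal contrast, retain a dependably vitreous dose and improve milling and imaging. With vitreous, consistently clearer cells, choose 2.33%.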